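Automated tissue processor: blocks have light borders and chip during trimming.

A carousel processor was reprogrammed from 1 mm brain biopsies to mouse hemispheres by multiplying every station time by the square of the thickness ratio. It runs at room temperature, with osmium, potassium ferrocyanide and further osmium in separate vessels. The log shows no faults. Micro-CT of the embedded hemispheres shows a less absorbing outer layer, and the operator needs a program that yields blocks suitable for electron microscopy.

Replace the scaled program with a complete protocol validated for hemispheres, including its temperatures and later osmium steps. One uses long rinses and 48–72 hours of ferrocyanide at 4 °C. If the carousel cannot cool, perform that step off the instrument.

The likely cause is that ferrocyanide leaches osmium from the outside inward and, given long enough at room temperature, can disintegrate tissue. The square law estimates osmium penetration and makes no allowance for this. Restoring the short biopsy setting risks an undertreated core. A blanket cutoff is also unreliable, since some laboratories find damage beyond about 12 hours, whereas 17–22 hours at room temperature plus further osmium can suit 2 mm blocks.

If no protocol fits, confirm full osmium penetration in spare hemispheres and vary only the buffered 2.5% ferrocyanide station, trying perhaps 1.5, 6, 12, 18 and 24 hours. Inspect superficial and deep tissue by electron microscopy, because micro-CT cannot establish membrane contrast. Save the shortest setting that gives an intact, well-stained surface and clear deep membranes.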